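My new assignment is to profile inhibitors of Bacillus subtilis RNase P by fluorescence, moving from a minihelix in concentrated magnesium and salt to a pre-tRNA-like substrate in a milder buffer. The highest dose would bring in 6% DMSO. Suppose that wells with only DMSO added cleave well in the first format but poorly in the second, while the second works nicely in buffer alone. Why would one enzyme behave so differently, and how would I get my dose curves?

That pattern is familiar from the Thermotoga maritima holoenzyme in vitro. It loses no activity at up to 30% DMSO with a minihelix in high Mg²⁺ and salt, but people using a pre-tRNA mimic with less of both find a ceiling of about 2%. I can't borrow that number for Bacillus, particularly as some other RNase P assays are inhibited at 1%.

The reason has not been established. DMSO might loosen RNA folding or substrate binding when ions are scarce, or the substrate itself might set the tolerance in any buffer. I therefore won't rely on adding magnesium or salt. Dividing by DMSO-only wells is no fix either, since it simply relabels a weakened reaction as 100%.

Here is what I will do before making stocks.

1. I will prepare the new substrate and buffer without inhibitor in three versions, each in triplicate: no solvent, 6% DMSO and 10% PEG 200.

2. I will read uncleaved and fully cleaved substrate in each version, because solvent can shift the signal. Fraction cleaved is (signal − uncleaved signal) / (fully cleaved signal − uncleaved signal).

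3. I will take the early slope of that fraction against time. Unless the solvent-free wells cleave clearly, I must repair the assay before going further.

4. I will compare each solvent's slope with the solvent-free one. A consistent drop establishes solvent inhibition, but it cannot choose between my two explanations.

5. I will check that the compounds dissolve in PEG 200. It is used at 10% for dose responses with the Thermotoga mimic assay, though its rates have not been set directly against DMSO or plain buffer.

If 6% DMSO turns out to preserve the rate, it stays. If both solvents are unsuitable, I will lower DMSO stepwise and concentrate the stocks to suit. If DMSO slows cleavage while PEG 200 preserves it and dissolves the compounds, I will run the curves in 10% PEG 200 beside a solvent-free control.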